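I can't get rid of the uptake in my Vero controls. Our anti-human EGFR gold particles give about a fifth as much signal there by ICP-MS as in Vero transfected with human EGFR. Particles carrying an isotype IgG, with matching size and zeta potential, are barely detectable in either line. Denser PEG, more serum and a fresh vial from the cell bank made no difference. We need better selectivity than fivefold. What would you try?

I'd change the control line. Vero cells come from African green monkey and express their own EGFR, which is similar enough to human that many antibodies bind both. With your isotype particles barely detectable, the uptake is probably real EGFR targeting, so fivefold may understate your selectivity.

1. Stain parental Vero with the free antibody by flow cytometry. In parallel, preincubate both lines with 50 to 100 µg/mL free antibody or isotype for an hour, then add particles without washing. Specific blocking shows that uptake depends on the antibody's binding site. Titrate until inhibition plateaus, then use each line's blocked signal as its background. Subtracting parental uptake would also remove real targeting.
2. Confirm the target with siRNA matched to monkey EGFR, measuring uptake after 48 to 72 hours. If uptake persists despite good knockdown, suspect another antigen and change antibody.
3. Measure selectivity in CHO-K1, which lacks endogenous EGFR, with and without human EGFR. Stain and block any new parental line before calling its uptake nonspecific, since other hamster lines may express EGFR that your antibody binds even if it misses mouse EGFR. If you need Vero, knock out EGFR and add the human receptor back to that line.

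If your real goal is distinguishing high from normal EGFR expression, keep Vero as a useful control and reduce avidity. Try a half, a quarter and a tenth of the current antibody density, making up the difference with isotype IgG, or use a lower-affinity antibody. Lower particle doses and shorter incubations are also worth testing.

Report gold per cell alongside surface receptor counts, since your transfectants may simply have about five times as much EGFR.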